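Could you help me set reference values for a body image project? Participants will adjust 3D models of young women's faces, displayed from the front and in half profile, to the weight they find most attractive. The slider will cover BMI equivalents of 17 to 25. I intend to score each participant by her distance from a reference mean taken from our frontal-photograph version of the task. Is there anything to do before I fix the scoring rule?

Get a reference value from the 3D task itself. When heterosexual women adjust young white men's faces from BMI 22, they end up about 1.4 units heavier with two-view 3D models than with matched frontal photographs. Women's faces could show a shift too, though its size needs measuring. If they do, your rule would make a perfectly typical participant look as though she had an unusual ideal.

1. Recruit a reference group resembling your participants, and prepare each face in both formats.
2. Have everyone adjust both versions, with identical instructions and the blocks in random order.
3. Subtract each person's photograph mean from her 3D mean, then average those differences and calculate a confidence interval.
4. Repeat with a second range, such as 19 to 27. If the means move with the slider's center, be wary of calling them ideals.

Should you need to convert older photograph values, try adding your own average difference, provided it is stable. Don't borrow the 1.4 from men's faces. Score the participants against the 3D reference mean collected on their own 17 to 25 slider.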